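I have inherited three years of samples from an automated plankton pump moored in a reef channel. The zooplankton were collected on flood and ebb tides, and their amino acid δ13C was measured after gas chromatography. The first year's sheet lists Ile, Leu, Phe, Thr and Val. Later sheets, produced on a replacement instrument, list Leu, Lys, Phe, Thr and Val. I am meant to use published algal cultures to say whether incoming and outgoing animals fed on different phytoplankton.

Tables like these arise because columns and derivatisation procedures resolve different peaks, and analysts report those they trust. Both periods have five compounds, but I cannot treat them as equivalent.

Year one lacks Lys, so diatoms, dinoflagellates, prasinophytes and raphidophytes should still separate. The later years lack Ile, so I expect diatoms to blur into prasinophytes. That could erase a reef versus ocean signal and make an instrument change look ecological. Keeping just the four common compounds would spread the problem to year one.

My expectation rests on one reference library, so I will test it. I will fit linear discriminants to the cultures three times, using all six compounds and each five-compound panel. Each time I will subtract the sample's panel mean, drop a redundant column, and examine cross-validated errors for every pair.

If the later panel fails, I will seek Ile from archived material. Failing that, I will pool those two sources and compare individual centred amino acids between tides, within each instrument period.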